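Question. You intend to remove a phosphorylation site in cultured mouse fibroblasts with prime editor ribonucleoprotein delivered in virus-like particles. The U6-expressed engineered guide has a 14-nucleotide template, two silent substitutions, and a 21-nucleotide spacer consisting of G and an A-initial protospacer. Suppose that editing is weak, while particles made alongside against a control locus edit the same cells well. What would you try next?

Model answer. Poor uptake is the obvious suspect, but the control shows that these cells admit such particles.

What remains is a guide shaped partly for ease of manufacture, which must act within a brief, unrepeated exposure. Wherever the limiting reagent cannot be topped up, any compromise in its performance is liable to show in the final result.

The first G is such a compromise. It is there for the promoter, but it probably hinders an already weakly binding guide from loading into Cas9. Editing would then be low, and a usable site might be abandoned as refractory.

I would shorten the spacer to 20 nucleotides, since a prepended G reduces particle-delivered prime editing about three- to fivefold at some targets. I would make one version starting with the native A and another with G in its place, as neither is known always to win. After preparing both in parallel with the original, I would compare replicated, particle-matched dilutions below saturation, sequencing on day three. If editing stayed poor, I would transfect recipients with either guide plasmid or editor plasmid a day before dosing. Rescue by guide alone would indicate that guide supply is still limiting.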